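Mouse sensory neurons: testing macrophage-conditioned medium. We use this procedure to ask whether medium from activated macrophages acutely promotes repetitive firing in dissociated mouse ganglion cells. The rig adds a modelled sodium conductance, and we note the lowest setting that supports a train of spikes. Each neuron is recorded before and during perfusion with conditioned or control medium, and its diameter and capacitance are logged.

1. Favour medium–large neurons. The small, presumed nociceptors start near their tipping point and have little room to fall, so an active medium could look inert in them.
2. Pilot the size boundary with standard inflammatory mediators, plotting baseline threshold and shift against diameter. The usual 30 µm cutoff has thin support and depends on species, and conditioned medium may act differently.
3. Accept transient spikers that convert with added conductance. Plan for extras, because the clamp becomes unstable before some large cells convert.
4. Fix temperature and channel kinetics, and return to −65 mV in each solution, because mediators depolarise cells.
5. Find rheobase within 50 pA using two-second steps. Raise the conductance, rechecking rheobase, until more than three spikes appear. Repeat in the test medium, since reusing the old current measures something different.
6. Divide each threshold by capacitance. Enter zero when no added conductance is needed, since discarding these cells removes strong responders.
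7. Compare before-minus-during differences between media, accounting for baseline. Log ratios fail at zero. Analyse small cells separately.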